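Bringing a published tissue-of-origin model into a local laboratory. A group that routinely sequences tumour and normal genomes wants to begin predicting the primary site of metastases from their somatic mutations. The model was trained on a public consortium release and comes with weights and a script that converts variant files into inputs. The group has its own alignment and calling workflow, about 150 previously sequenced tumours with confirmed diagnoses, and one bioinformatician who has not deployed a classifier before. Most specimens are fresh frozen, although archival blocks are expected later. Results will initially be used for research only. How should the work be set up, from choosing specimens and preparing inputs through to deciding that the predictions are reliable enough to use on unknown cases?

Match the training pipeline as closely as possible, then validate on the 150 known tumours.

1. Reproduce the authors' example predictions with fixed software versions.
2. Select frozen tumours with matched normals, at least 20 to 30% purity and diagnoses the model covers.
3. Match the genome build, variant types and filters, and compare mutation counts and spectra with the training data.
4. Troubleshoot on 50 tumours. If accuracy is poor and one substitution class is inflated across tumour types, rescore without it, since a single artefact can cause most of the loss. Fix the filtering, switch to the authors' callers if necessary, and choose a confidence cutoff.
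5. Lock everything and test the other 100 blind, including as many metastases as possible.
6. Proceed if preset targets are met, such as 90% accuracy among confident calls, reporting uncertainty, per-type recall and the unclassified fraction.

Validate archival blocks separately, ideally against paired frozen tissue, because fixation adds artefacts.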